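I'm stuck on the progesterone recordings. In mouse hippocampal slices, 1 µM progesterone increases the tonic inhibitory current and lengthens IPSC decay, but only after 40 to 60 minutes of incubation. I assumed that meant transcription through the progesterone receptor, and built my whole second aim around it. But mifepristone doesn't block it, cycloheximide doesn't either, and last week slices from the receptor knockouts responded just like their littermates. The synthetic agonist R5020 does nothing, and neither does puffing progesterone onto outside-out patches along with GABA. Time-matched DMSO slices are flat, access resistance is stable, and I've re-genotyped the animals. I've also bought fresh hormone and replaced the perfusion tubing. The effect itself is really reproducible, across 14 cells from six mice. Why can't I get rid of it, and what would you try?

Your slices are most likely converting progesterone to allopregnanolone, which potentiates synaptic and extrasynaptic GABA-A receptors. Conversion by 5α-reductase and 3α-HSD takes time and needs neither the progesterone receptor nor translation. Excised patches lack that metabolism, and R5020 doesn't yield allopregnanolone.

I'd try these in order:

- Preincubate with 1 to 10 µM finasteride for 30 to 60 minutes, then add progesterone in its continued presence, alongside finasteride-only controls. Losing the effect is the key result. Adding it afterward won't remove metabolite already made.
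- Apply 30 to 100 nM allopregnanolone, which should act sooner and bypass finasteride. It should also work on patches with subsaturating GABA.
- Confirm production by LC-MS in slices incubated with and without finasteride.

If the block is partial, try dutasteride, since finasteride is weaker against the type 1 enzyme that predominates in brain. If the effect persists with synthesis blocked, consider membrane progesterone receptors, which can increase GABA-A receptor phosphorylation and surface expression. Test those with the agonist Org OD 02-0 and a PKC or PKA inhibitor.

These steroids linger in tissue and tubing, so use one slice per exposure and rinse the lines with ethanol, then water.

If finasteride works, recast your second aim around local neurosteroid synthesis. Your knockout and cycloheximide results become strong preliminary data.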